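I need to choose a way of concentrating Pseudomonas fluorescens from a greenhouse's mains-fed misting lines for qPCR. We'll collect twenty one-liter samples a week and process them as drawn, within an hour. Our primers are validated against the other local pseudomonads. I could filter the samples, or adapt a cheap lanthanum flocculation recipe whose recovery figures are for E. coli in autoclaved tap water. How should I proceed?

Cross-reaction with related bacteria would be the usual fear, but the primer validation covers that.

I'm less comfortable borrowing evidence from water that has been through a step mine will skip. A sterilized sample isn't necessarily the original minus its living things. Its chemistry may have shifted too, and a technique can rely on that shift without anyone knowing.

The recipe's water was autoclaved, while the misting lines carry ordinary mains water. If the difference matters here, I'll pour away most of my target and report that the lines are cleaner than they are. With another organism and another supply, I should treat that as something to check.

The known trap is that lanthanum flocculation can go from effective in autoclaved tap water to giving no enrichment in untreated tap water. Alkalinity is probably what's lacking. Changing pH within 7 to 9 brings no improvement, but adding bicarbonate does, with some species benefiting much more than others.

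My candidate method will therefore be sodium bicarbonate at 20 mM first, then lanthanum chloride at 0.2 mM. I'll spike fresh line water with about 10⁶ CFU per liter and compare replicates at 0, 10 and 20 mM bicarbonate. Visible flocs won't count as success, so I'll measure total target DNA in each phase. If the retained tenth holds over 60%, I'll adopt flocculation, and otherwise I'll filter.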